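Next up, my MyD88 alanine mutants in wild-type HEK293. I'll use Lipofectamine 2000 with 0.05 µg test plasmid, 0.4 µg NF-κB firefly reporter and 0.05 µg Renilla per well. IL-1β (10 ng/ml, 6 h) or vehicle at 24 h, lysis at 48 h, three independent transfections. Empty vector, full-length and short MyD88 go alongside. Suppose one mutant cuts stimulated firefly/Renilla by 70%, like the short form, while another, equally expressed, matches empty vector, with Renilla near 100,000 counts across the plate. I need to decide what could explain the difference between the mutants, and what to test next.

Could the inhibitory mutant simply be harming cells or reducing delivery? A general effect large enough to remove 70% of the signal should disturb Renilla too. It is steady, and the mutants are equally expressed, so I'd set that aside.

I also notice that lysis comes 18 hours after stimulation ends. Firefly signal will decay, narrowing the window, but that applies to both mutants and shouldn't create their difference.

These cells contain endogenous MyD88, so I'm measuring interference. The inhibitory mutant probably still binds the receptor or native MyD88 but fails to recruit or activate IRAK4, like the short form. The other could be unable to join the complex, or could be functional and add nothing to the stimulated response. If full-length raises the vehicle signal and this mutant doesn't, I'd favour loss of function.

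My reading is that the first mutant is dominant negative and the second is non-interfering. I'd next test both for rescue in MyD88-deficient cells, lysing straight after six hours of IL-1β, then compare co-immunoprecipitation with IRAK4, wild-type MyD88 and the receptor. TNF stimulation, which should be spared, would confirm pathway specificity.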